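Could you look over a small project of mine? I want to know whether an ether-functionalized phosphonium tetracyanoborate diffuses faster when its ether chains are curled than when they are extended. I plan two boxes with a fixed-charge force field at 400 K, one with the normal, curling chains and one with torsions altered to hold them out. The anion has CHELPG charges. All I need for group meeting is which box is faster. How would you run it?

What matters here is that you want only the direction of a difference from a fixed-charge model. CHELPG charges on tetracyanoborate cause trouble when these phosphonium liquids are simulated with polarizable CL&Pol at 298 K. There the anions tend to aggregate and diffusion is several times too slow, and the remedy is atomic dipole moment corrected Hirshfeld (ADCH) anion charges with Lennard-Jones well depths scaled only between cations and anions. Your boxes contain no Drude particles, and the direction of the curled-versus-extended difference holds in both fixed-charge and polarizable models. Your charges are fine for this aim.

1. Build both boxes with the same number of ion pairs, the same charges and the same Lennard-Jones parameters. Let only the chain torsions differ. Skip the CL&Pol well-depth scaling, since you have no explicit induction to compensate for.
2. Equilibrate each at 400 K and the same pressure until density and energy stop drifting.
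3. Plot the chain dihedral and end-to-end distance distributions to confirm that one box stays curled and the other extended.
4. Run production trajectories with identical thermostat settings, using a few independent starting configurations for each box.
5. Calculate center-of-mass mean squared displacements from unwrapped coordinates, separately for cations and anions. Find the interval over which they grow linearly with time, and divide the slope by six to obtain each diffusion coefficient.
6. Compare the difference between the boxes with the scatter among repeats, and lengthen the runs if the two are of similar size.

Present the outcome as a relative trend at 400 K, which is what this model supplies, and go ahead with the CHELPG files you already have.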